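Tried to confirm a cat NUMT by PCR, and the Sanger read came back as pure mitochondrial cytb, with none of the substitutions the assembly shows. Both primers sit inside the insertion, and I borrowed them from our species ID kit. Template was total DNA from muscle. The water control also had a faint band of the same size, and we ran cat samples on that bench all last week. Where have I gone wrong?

You almost certainly amplified real mtDNA. Species ID primers are designed to bind it, and muscle has hundreds to thousands of copies per nuclear genome, so any NUMT signal is swamped. The band in the water is a second problem, probably carryover from last week, and your read could have come from either source. Neither counts against the NUMT.

1. Design junction PCRs for both ends, each with one primer in unique nuclear flank and one inside the insertion. Aim for 300 to 700 bp, avoid repeats and check specificity with Primer-BLAST. If the insertion is short enough, also amplify from flank to flank.
2. Use fresh water, reagents and filter tips, and set up away from that bench. Clean surfaces and pipettes with fresh 10% bleach, then rinse.
3. Run 20 to 50 ng of DNA for 30 to 35 cycles, with two water controls and a single-copy nuclear positive control. Your muscle DNA is fine, as stray cytb lacks the flanking primer site.
4. Sequence both strands. A read crossing from flank into the insertion, with clean blanks, confirms it.

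If both junctions fail, try the flanking primers together. A short product lacking the insertion means your cat may simply not carry it. In that case, check whether the assembly's own long reads span both junctions.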